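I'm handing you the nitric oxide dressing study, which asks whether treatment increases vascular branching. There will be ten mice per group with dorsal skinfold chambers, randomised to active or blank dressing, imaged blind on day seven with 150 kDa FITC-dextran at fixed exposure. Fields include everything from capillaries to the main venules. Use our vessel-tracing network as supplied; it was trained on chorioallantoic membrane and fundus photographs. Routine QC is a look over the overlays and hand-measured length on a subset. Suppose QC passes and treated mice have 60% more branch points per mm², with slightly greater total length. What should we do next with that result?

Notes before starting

The two numbers sit oddly together. If a mesh simply became finer, 60% more junctions would bring roughly 25% more length. With length up only slightly, the average segment must have shortened by about a third. So I would be looking at many new junctions attached to very little new vessel. Short sprouts or intussusceptive splitting could do that, but so could tracing errors.

Chance and observer bias worry me little, with randomisation, blind imaging and ten mice per group, provided the mouse is the unit. Dextran leakage could differ with nitric oxide, but 150 kDa stays largely intravascular over a short session, and broad haze should show in the overlays. Dilation might also open previously unperfused capillaries, although enough of those to explain the junctions should add substantial length.

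Dilation of the larger vessels is harder to dismiss. Nitric oxide widens vessels, and at fixed exposure a wider lumen is also brighter. These fields run from capillaries of about five microns to venules ten or twenty times wider, while the network learned on quite different photographs with dark vessels. A broad, bright venule may be traced with holes or ragged edges, which skeletonise into tiny loops and spurs. Each loop adds two junctions and almost no length. At, say, fifty true junctions per field, fifteen such loops would produce the whole effect. The error would follow treatment, so blinding offers no protection, and neither a length comparison nor a glance at overlays would reliably catch it.

I think an artefact is a serious risk, perhaps more likely than not, though real remodelling remains possible. Before reporting branching or spending more mice, I'll count junctions by hand in coded raw fields from all twenty animals, recording the parent vessel's diameter and matching each against the automated calls. If the surplus sits along wide vessels and vanishes by hand, it belongs to the tracer. If the manual counts preserve the difference, I'll report increased branching of perfused vessels.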